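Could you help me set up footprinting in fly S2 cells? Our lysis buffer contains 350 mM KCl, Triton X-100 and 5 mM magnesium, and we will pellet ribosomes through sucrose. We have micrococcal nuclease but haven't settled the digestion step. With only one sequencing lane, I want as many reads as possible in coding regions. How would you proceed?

Look first at what your enzyme will inherit from the lysis step: a great deal of one ingredient chosen for another job. At such excess, even weak chemical effects can change a reaction's speed. A reduced form of vitamin B12 bound to the protein CarH, for example, decays faster in Tris than in phosphate, possibly by reacting with the buffer itself.

Your carried-over ingredient is KCl, which may slow the nuclease. With mild digestion at 350 mM, as much as a quarter of your mRNA reads could land in 3′UTRs.

Those footprints withstand salt, so it won't rinse them away. They do succumb to digestion more readily than coding footprints, which makes salt part of your digestion recipe. Start at 100 mM KCl with 5 mM calcium. Not every lab finds the same effect, so pilot both salt concentrations on one lysate, trying 100 units for 45 minutes and 600 units for 2.5 hours at room temperature. Choose the condition with the lowest 3′UTR share that still gives intact monosomes on a gradient.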